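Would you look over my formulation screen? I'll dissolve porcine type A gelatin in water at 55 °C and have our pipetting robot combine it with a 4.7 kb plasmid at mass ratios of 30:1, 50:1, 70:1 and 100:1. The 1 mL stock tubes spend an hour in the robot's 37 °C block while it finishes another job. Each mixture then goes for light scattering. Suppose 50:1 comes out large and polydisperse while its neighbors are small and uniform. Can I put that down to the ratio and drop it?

A hasty verdict would blame the 55 °C step for the large particles and throw away a valid screen. Heat does cause trouble when type A gelatin is still at 55 °C as it meets the plasmid. At 100:1 in water, that gives much larger, less uniform particles than mixing at 37 °C or room temperature. Your small tubes, however, sit for an hour at 37 °C before anything is combined. The gelatin has already cooled when it reaches the DNA, and no complexes form at 55 °C or cool down from it.

Your ordinary reading is therefore right. At 50:1, the charges on gelatin and plasmid nearly cancel, leaving little repulsion to keep the particles apart, and they aggregate. The 30:1 and 70:1 mixtures lie on either side of that point and give small, uniform particles.

Run the robot program as written and compare diameter and polydispersity across the four ratios. With the pattern you describe, drop 50:1 and carry 30:1 or 70:1 forward.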